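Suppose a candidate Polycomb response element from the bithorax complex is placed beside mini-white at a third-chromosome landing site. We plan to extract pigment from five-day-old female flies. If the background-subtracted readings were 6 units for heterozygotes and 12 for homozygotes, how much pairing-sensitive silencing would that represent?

Let the empty reporter's pigment rise F-fold in homozygotes. At some Drosophila sites F ranges from several to roughly ten, so setting F = 2 can hide repression.

Let the fragment leave fractions a and b of control pigment in heterozygotes and homozygotes. Its heterozygote/homozygote ratio is a/(bF), and the empty reporter's is 1/F. Dividing the first by the second leaves a/b, the extra fold reduction in homozygotes. Values above 1 are read as pairing-sensitive silencing.

Here, F = 2 would give 1, whereas F = 10 would give 5. Measure F in matched flies at this very site, then divide.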